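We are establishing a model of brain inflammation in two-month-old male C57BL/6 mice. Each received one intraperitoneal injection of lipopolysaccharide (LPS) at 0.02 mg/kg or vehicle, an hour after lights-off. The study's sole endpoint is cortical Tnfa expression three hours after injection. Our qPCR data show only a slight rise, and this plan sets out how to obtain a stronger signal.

**Rationale.** Increasing a single LPS dose becomes troublesome when the goal is fluorescein leak across the blood-brain barrier. Leak may stay faint at 3 mg/kg while deaths begin around 5 mg/kg, which favors giving 2 mg/kg on two successive evenings. That schedule has mixed support across laboratories and needs local confirmation.

Our endpoint, however, is early cytokine transcription, which responds to doses far below the lethal range. There is ample room to increase the dose, and a second injection would alter the acute response we want to measure. We will therefore use ordinary single-dose titration.

**Design.** Mice will be randomized to vehicle or 0.1, 0.3 or 1 mg/kg from one LPS lot. All will be injected at the same hour, monitored against humane endpoints and sampled three hours later.

**Analysis.** We will calculate ΔCt as Tnfa Ct minus the mean Ct of stable reference genes, then compare each dose with vehicle using Dunnett's test. The lowest well-tolerated dose giving clear induction will go forward after confirmation in a small cohort.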